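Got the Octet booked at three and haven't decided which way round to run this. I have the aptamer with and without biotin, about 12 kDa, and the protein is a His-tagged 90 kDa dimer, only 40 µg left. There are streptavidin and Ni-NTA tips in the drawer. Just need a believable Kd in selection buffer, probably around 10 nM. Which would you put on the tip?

Put the protein on Ni-NTA tips, with the unbiotinylated aptamer in solution. The other way round, the dimer can bridge two aptamers and make the Kd look too tight. A 12 kDa analyte should give a small but usable signal.

- Soak the tips for at least 10 minutes in selection buffer with 0.02% Tween-20, and use that buffer throughout. Avoid EDTA and DTT. Fold the aptamer as you did during selection.

- Load protein at 5 to 10 µg/mL to about 1 to 2 nm. Eight 200 µL wells take 8 to 16 µg, and you can reuse them for a repeat.

- Let the baseline settle, then run twofold dilutions from 100 to 1.6 nM, allowing about 5 minutes for association and 10 for dissociation.

- Use the eighth loaded tip in buffer to subtract drift, and check 100 nM aptamer on an unloaded tip.

Fit globally to a 1:1 model. I'd believe the result if the residuals are flat and a repeat agrees within twofold.

If the signal is too small or the protein leaches off, switch to streptavidin tips loaded very lightly with biotinylated aptamer, around 0.1 nm. Try two loading densities, since slower dissociation at the higher one indicates bridging, and report that Kd as apparent.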